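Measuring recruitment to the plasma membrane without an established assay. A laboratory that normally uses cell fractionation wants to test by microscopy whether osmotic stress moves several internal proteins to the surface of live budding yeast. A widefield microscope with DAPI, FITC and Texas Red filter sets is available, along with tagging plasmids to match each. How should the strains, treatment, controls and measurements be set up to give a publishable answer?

Tag each candidate in green, mark the membrane in red, and measure the same cells before and after stress. Skip blue, which is dim and phototoxic. mTagBFP2 in particular can give internal yeast proteins a spurious plasma membrane rim that varies between experiments and could pass for recruitment. Its behaviour under stress is uncertain, so retest any blue rim with GFP in an otherwise identical construct.

1. Tag each gene at its own locus in a Pma1-mCherry strain, checking function and fusion size.
2. Grow cells to an OD600 of about 0.5 in low-fluorescence synthetic medium and attach them to concanavalin A dishes.
3. Take a baseline, then add an equal volume of medium containing 2 M sorbitol. Image at 1, 2, 5, 10, 20 and 30 minutes, with a medium-only control. Confirm hits with 0.4 M NaCl.
4. Use a high-aperture oil objective, fixed exposures and short stacks around the cell's equator.
5. Include untagged and single-colour strains in both conditions for autofluorescence and bleed-through. Free cytosolic GFP is essential, because shrinkage can mimic recruitment. Use a known membrane protein and Hog1-GFP nuclear entry as positive controls for detection and stress.
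6. Outline the membrane from the red channel at every time point. Calculate background-subtracted rim to cytoplasm intensity in green, excluding vacuoles, and compare its change with free GFP.
7. Analyse at least 50 cells per condition in each of three independent experiments on separate days, running statistics on experiment means.

Widefield cannot separate plasma membrane from cortical ER, so check hits against an ER marker, looking for gaps in the cortical ER, and support them with your fractionation. Any tag can alter localization, so confirm hits with the colours swapped too.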